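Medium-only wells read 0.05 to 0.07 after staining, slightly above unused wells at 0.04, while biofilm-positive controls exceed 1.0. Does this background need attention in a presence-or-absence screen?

No, that background is normal and needs no troubleshooting. A little crystal violet binds to the plastic and to residues from the medium, which easily accounts for an extra 0.01 to 0.03 over unused wells. With positive controls above 1.0, you have ample separation for a presence-or-absence screen.

Keep your staining and washing as they are, and score the plates this way:

- Use the stained medium-only wells as your blank, since they have been through the same steps as the samples. Six or so per plate is enough, with a separate set for each medium if you use more than one.
- Set the cutoff at the blank mean plus three standard deviations, which is a common convention. With your readings, that will probably be around 0.08 to 0.10. Compare raw readings with that raw cutoff, or subtract the blank from both.
- Treat anything between the cutoff and about twice the cutoff as borderline, and repeat it from a fresh culture. Very consistent blanks give a tight threshold that a stray speck of dye can cross.
- Run each strain in three wells, ideally on two separate days, and keep a positive control on every plate.
- Check growth by eye or read OD600 before emptying the wells, so that a strain that failed to grow is not recorded as a biofilm negative.

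If many strains land in the borderline range, include a known nonadherent strain if you have one. It shows how much signal comes from leftover cells, which sterile medium cannot tell you. It also helps to glance at the wells before dissolving the dye, because a ring or even coating is more convincing than an isolated purple spot.

The background would only deserve attention if blanks began drifting towards 0.15 or became erratic. In that case, look for turbidity in those wells first, then add a rinse and filter the stain.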